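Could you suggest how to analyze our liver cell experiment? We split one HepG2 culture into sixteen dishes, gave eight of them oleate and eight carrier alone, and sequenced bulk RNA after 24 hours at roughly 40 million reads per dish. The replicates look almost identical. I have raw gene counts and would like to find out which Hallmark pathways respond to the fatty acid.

With dishes that similar, GSEA's signal-to-noise scores can rise with read count. Label shuffling erases the extreme scores of abundant responders, making their sets look falsely enriched despite ample replication.

Check edgeR dispersions first, treating 0.01 or less as a strong warning. Next, boxplot signal-to-noise from normalized counts in 1,000-gene bins ordered by abundance. If the spread keeps growing past a few tens of reads, use preranked GSEA on every expressed gene's signed score, unweighted, with gene-set permutation. Confirm important hits with camera, because gene correlation makes preranked results optimistic.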